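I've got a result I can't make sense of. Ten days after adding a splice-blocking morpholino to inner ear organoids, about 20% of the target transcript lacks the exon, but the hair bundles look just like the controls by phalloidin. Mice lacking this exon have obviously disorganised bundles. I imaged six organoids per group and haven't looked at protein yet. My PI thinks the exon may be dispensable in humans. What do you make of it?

Most likely you haven't skipped enough to test the idea. With 80% of transcripts still containing the exon, your organoids have more than a heterozygous mouse would, so I wouldn't call it dispensable yet.

- Ten days may be too early. Morpholino skipping can build for weeks in mature retinal organoids, perhaps because the stable oligo enters slowly. Yours may differ, so dose weekly and sample at two and four weeks before raising the concentration, which risks toxicity.
- Delivery may be poor, as hair cells sit inside closed vesicles. Open these and try 5 to 10 µM morpholino with Endo-Porter, using a fluorescent version to check entry.
- Older protein may persist in established bundles. Dose before bundles form, continue for at least four weeks, and immunostain, ideally with an exon-specific antibody.
- Immature organoid bundles can hide defects. Score them blind across three batches, adding scanning EM if possible.

Start with RT-PCR on sorted hair cells, aiming for at least 80% skipping. If it levels off well short of that, delete the exon on both alleles in the stem cells.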